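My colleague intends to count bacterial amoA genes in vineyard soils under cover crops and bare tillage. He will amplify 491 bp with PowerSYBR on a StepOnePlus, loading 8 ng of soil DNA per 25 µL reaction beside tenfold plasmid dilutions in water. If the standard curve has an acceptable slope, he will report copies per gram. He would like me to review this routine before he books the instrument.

The routine will overestimate his soil counts. In this assay, wells with very little total DNA, like his standards, amplify less efficiently than soil extracts, and the difference compounds with each cycle. A good slope does not show that the two amplify alike. Non-target carrier DNA largely closes that gap and reduces the overestimate. My review asks for one change: after making sure his primers do not match pUC19, he should add it to the whole master mix at 0.05 ng/µL final, so every standard, sample and blank receives 1.25 ng.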